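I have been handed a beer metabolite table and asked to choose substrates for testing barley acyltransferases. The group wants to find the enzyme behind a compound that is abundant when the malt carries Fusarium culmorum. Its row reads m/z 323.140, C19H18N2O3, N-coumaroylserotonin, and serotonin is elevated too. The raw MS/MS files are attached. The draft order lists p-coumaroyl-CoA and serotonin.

Both substrates depend on which half carries one oxygen. Formula, elevated serotonin and overall spectral resemblance cannot tell me that, so I will find the acyl ion in the raw spectrum. Seeing 147.044 would support coumaroyl. Such beer can instead give cinnamoyl at 131.050, leaving 192.090 for an amine with an extra oxygen. In that case I will confirm the mismatch by spiking in coumaroylserotonin, and add cinnamoyl-CoA as a candidate donor. My amine choice must stay provisional, since I would know neither its structure nor when it gains the oxygen.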